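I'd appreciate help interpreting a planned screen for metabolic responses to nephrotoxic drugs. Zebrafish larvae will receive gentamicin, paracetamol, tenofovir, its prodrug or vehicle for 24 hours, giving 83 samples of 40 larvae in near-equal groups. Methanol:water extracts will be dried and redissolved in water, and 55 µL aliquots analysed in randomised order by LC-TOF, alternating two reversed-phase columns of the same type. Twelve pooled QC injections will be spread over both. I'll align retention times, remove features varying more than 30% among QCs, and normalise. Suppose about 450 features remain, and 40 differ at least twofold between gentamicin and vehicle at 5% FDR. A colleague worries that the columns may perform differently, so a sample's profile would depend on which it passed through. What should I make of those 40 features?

I'll start with the columns, since two of the same type can certainly differ in retention, peak shape and ion suppression. To create a false gentamicin effect, though, column would have to track treatment. With randomised order and 16 or 17 samples per group, I'd expect each group to split roughly evenly. Even if a feature read twice as high on one column, and the split were as uneven as 11:6 in one group and 6:11 in the other, the apparent treatment difference would be only about 1.2-fold.

The QCs add protection because they span both columns. A twofold column difference would give a QC variation of roughly 35%, so that feature would usually be removed, as would one badly split by misalignment. Smaller differences would survive, but they would mostly add noise and cost me some discoveries. I can't see them producing 40 twofold changes.

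I also wonder whether some hits are gentamicin itself, which would be present in the pooled QCs and could pass the filter. It is a mixture of congeners, each able to give several ions. However, it is very polar, barely retained on ordinary reversed phase and essentially unmetabolised. I'd therefore expect any such features to form a recognisable cluster near the solvent front, easily checked by accurate mass, and unlikely to account for most of the list.

I would take the 40 as credible gentamicin-associated differences, with perhaps two false discoveries expected, and I would keep the two-column design. Plotting the hits by column from the existing data should reassure your colleague. Next I'd set aside any drug ions, group isotopes and adducts, since 40 features probably represent fewer compounds, and confirm identities with fragmentation and standards. They are candidate markers of the whole larva's response to gentamicin, and tying them specifically to kidney injury would need renal evidence.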